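Anyone running a western blot would assume that if an antibody binds a band, it will bind the right protein purified. Yet one nanobody recognises histones H2A and H2B only as a pair, which probably reassembles on the membrane. Test them singly and you reject the true target. A component can be present and ineffective without its companion.

Now take a quality-control problem.

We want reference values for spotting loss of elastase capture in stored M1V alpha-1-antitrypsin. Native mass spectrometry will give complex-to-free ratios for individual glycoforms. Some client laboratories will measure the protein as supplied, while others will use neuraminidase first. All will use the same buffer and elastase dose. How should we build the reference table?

Some clients will be measuring a molecule with pieces missing, and a contribution that depends on those pieces will disappear. Think of core fucose as one histone and the sialylated tips as the other. Fucose favours M1V's elastase complex, probably by repositioning the tips, and desialylation abolishes the advantage. Borrow references from untreated protein and you'll overpredict the fucosylated form's relative binding, so sound material could look damaged.

The fucose survives, but its reference value doesn't carry over. Measure fresh untreated and completely desialylated aliquots in at least three independent experiments. For untreated M1V, list separate values for monofucosylated and non-fucosylated forms. For desialylated M1V, give each matching pair one shared value, after confirming agreement within your tolerance. Repeat that exercise before extending the table to another variant or inhibitor.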